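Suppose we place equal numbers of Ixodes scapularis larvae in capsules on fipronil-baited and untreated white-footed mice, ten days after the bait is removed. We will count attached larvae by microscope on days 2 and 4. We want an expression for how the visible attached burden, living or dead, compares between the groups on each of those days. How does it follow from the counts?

Each count consists of the larvae that have attached, less those that have left or are hidden. A difference between days therefore mixes departures with new appearances, and reading it as completed feeding overstates efficacy in partly protected mice.

Here the target is visible attached burden, which is exactly what each count measures. Summing a group's counts and dividing by its number of mice gives its mean burden. Relative burden is then the treated mean divided by the control mean. Use the microscope counts as planned, and calculate that ratio separately for each day.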